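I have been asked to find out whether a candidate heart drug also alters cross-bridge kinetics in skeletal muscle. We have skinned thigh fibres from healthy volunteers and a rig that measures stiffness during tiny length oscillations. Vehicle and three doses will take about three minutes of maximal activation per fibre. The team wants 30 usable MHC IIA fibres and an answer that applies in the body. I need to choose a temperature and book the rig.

I will work at 37°C, since cooling could change the drug's effect. Fast fibres have a reputation for failing when warm, but that appears to depend on protocol. I will fix both ends with glutaraldehyde before clipping, activate once at 15°C, warm in relaxing solution, and keep oscillations to 0.05% of fibre length. With these precautions together, I expect to exclude about 5% and will allow 12%. Using 30/(1 − exclusion fraction), I need 32–35 IIA fibres. The evidence is narrow, so I will check tension at every dose and reject fibres losing over 10%.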